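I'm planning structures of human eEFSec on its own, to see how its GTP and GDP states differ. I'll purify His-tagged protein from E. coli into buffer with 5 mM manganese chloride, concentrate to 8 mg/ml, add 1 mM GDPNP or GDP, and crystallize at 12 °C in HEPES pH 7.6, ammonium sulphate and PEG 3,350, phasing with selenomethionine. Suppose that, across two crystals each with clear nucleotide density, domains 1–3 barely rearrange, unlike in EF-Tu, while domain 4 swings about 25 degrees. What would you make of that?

An unchanged core could arise if GDPNP failed to induce the GTP state. Its bridging NH alters local hydrogen bonding and can weaken binding, but explaining this result would require it to occupy the site while leaving the protein essentially GDP-like. GDPNP supports the full domain rearrangement in EF-Tu, manganese is a reasonable substitute for magnesium, and 1 mM nucleotide comfortably exceeds the roughly 0.12 mM protein. Clear density, including the γ-phosphate, would exclude an empty site or substantial hydrolysis, and the domain 4 swing suggests that the protein distinguishes the two ligands. Analogue failure is therefore an unlikely explanation.

Crystal packing could also influence the domains. Concealing an EF-Tu-like change would mean suppressing a rotation of about 90 degrees and a remodelled interface, which is a considerable demand. Shifting a peripheral domain is easier, so domain 4 contacts and any independent copies bear on how precisely the angle should be quoted. Using the same crystallization conditions removes solvent differences as a cause, although it does not guarantee identical packing.

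The likeliest reading is that free eEFSec responds to nucleotide differently from EF-Tu, keeping domains 1–3 in a similar arrangement while local changes at the nucleotide site are relayed to domain 4. The 25 degrees describes the crystallized states and may differ in solution. Because domain 4 is placed to contact selenocysteine tRNA, its swing offers a plausible route to tRNA release after hydrolysis, although establishing that would require work with tRNA or ribosome complexes.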